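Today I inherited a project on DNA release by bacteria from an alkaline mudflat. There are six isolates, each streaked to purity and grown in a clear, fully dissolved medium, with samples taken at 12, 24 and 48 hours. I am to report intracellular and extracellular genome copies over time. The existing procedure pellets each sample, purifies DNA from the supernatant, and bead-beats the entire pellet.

The mudflat origin makes me ask what else will be in that pellet. When sediment goes into a bead tube, it can reduce yield by more than its attached cells contribute, possibly by binding DNA or sheltering cells. Reports on that are mixed, and with raw mud I would check by spiking whole cells and extracting with and without the solids.

These isolates, though, were purified and grown in fully dissolved medium. No mud reaches the tube, so there is no matrix to separate from the cells. A preliminary slow spin would only add handling and risk throwing away clumped bacteria.

I'll follow the existing procedure. I'll pellet a measured volume, draw off the supernatant carefully, purify its DNA without lysis, and bead-beat the whole pellet. Medium blanks and replicate extractions will run alongside, and a dilution will reveal any PCR inhibition. For a single-copy target, copies recovered per mL of culture equal copies per µL of eluate times elution volume in µL, divided by the mL processed. I'll plot both fractions against time.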